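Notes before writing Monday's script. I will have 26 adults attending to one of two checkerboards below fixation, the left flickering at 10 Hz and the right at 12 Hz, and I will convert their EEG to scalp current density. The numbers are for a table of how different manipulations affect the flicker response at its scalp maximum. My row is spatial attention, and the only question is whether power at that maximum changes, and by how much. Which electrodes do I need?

Each checkerboard drives visual cortex at its own rate, and since each half of the visual field projects to the opposite hemisphere, I expect the 10 Hz maximum over the right posterior scalp and the 12 Hz maximum over the left.

I remember that with this arrangement the attention-related gain in evoked power and inter-trial coherence appears on the same side as the stimulus. If I were asking whether attention changes the response anywhere, choosing the strongest electrodes could miss the answer, pooled or not. I would need a cluster-based permutation test across the scalp.

But my table asks only about the maximum. The question itself fixes the location, so I am assuming nothing about where attention does most. Whatever produces the gain in the other hemisphere, the peak is the right place for my measurement. I just have to choose it without bias.

1. I will clean the data, reject trials with eye movements and equalize trial counts across the two cues.
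2. I will average trials within each condition and take Fourier power at both tags, using a two-second window so that each completes a whole number of cycles.
3. For each tag, I will pool the attended and unattended maps with equal weight and take the three strongest contralateral posterior electrodes, a number I am fixing now. Choosing from attended trials alone would favour noise that inflates the difference.
4. I will average power over those electrodes for each person and condition.
5. I will run a two-tailed paired test for each tag, correct for the two tests, and give the mean differences with confidence intervals.

An effect found this way stands, and an ipsilateral gain would not cancel it. I will use the pooled peak electrodes and label the row "attention effect at the response maximum".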